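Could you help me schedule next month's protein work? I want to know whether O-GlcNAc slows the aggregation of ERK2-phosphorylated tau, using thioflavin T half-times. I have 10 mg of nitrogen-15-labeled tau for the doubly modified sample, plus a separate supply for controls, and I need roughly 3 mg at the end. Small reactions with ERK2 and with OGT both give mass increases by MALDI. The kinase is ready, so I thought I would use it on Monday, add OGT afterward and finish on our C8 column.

Move the kinase to the end, so that your tau reaches the column without phosphate. C8 can enrich glycosylated tau at that stage, but you should expect no enrichment after phosphorylation. Your schedule would gain a modest boost in OGT activity and leave you with crude occupancy, which could dilute any effect on aggregation.

On Monday, start 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C. On Thursday, heat at 75°C for 15 minutes, spin, and run 20–40% acetonitrile in 0.1% TFA over 25 minutes. Cut the peak finely. For each tube, subtract the mass of your unmodified labeled tau and divide by 203 Da to count sugars.

Save the richest tubes. Dry the others, desalt into ammonium bicarbonate, dry again and repeat the cycle. Two rounds should just cover your needs, at around two sugars per molecule.

Only then treat 100 µM tau with ERK2 and Mg-ATP for five hours at 37°C, alongside a sugar-free control. Total phosphorylation should barely differ. Compare HSQC spectra before interpreting half-times, since sites near the sugar can be less phosphorylated.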